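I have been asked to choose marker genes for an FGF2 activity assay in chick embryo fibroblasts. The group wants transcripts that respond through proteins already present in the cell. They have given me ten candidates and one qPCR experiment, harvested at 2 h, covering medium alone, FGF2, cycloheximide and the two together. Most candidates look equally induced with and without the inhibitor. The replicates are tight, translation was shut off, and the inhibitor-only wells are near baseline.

It is tempting to pick the strongest responders now, but all I know is where they stood at 2 h. Cycloheximide turns on stress kinases and prevents feedback repressors from being made, which may let RNA pile up after the normal response has slowed. A candidate could be down by half at 1 h and level again an hour later. None of these good controls would reveal that. In fact, immediate early RNAs often overshoot under the drug by 2 h, so simple equality makes me want a closer look.

What I need most is a measurement at the start of each response.

1. I'll give FGF2 for 0.5, 1, 2 and 4 h and note when each candidate first goes up. Speed won't settle its class, since second phase RNAs can appear within an hour and some immediate early ones are slow.
2. At that time and a later one, I'll collect medium-only (U), FGF2 (S), inhibitor-only (C) and combined (B) wells. I'll begin with 20 μM cycloheximide added 10 minutes before FGF2, keeping total exposure the same in C.
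3. Wherever FGF2 gives significant induction, I'll convert to linear expression and work out 1 − (B − U)/(S − U).
4. I'll also work out 1 − (B − C)/(S − U), which assumes the drug's effect simply adds on, and flag candidates that switch class.
5. I'll accept a marker as immediate early if inhibition remains under 20% from its first rise, overshoot included. Early inhibition of 20–80% makes it probable second phase, however well it recovers. More than 80%, with no inhibitor-only effect, makes it clear second phase.
6. I'll graph all four conditions against time, watching for B to lag behind S and then close the gap.

Those graphs are my own check, because the evidence for catch-up comes from grouped transcripts in heart cells under one stimulus. The cutoffs are only conventions, and a partial loss suggests just that the full response needs new protein. For now, I'll tell the group that the resistant candidates have no settled class.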